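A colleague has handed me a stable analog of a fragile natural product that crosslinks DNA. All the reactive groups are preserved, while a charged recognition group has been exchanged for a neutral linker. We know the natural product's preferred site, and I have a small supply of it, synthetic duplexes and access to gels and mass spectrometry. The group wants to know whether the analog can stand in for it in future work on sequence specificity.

My first guess is the same preference, only weaker, but I need to consider each site separately. At the native site, the charged group probably helped binding. Elsewhere it may have obstructed binding. Removing both effects leaves the scaffold's own preferences in charge, so the native site could finish last despite intact reactive groups. Little evidence exists on how often that happens, and I will have to measure it.

I need matched duplexes containing one site each, with single and double substitutions at central, reacting and flanking positions. Both agents go across the whole set, at the same pH if possible, each at an exposure that leaves its best substrate unsaturated. From denaturing gels I will calculate crosslinked signal over crosslinked plus uncrosslinked signal and rank duplexes within each agent.

Heat depurination, piperidine cleavage and fragment analysis will locate reacting bases and expose single-strand adducts. Intact mass will check the proposed adduct, though it cannot separate isomers. I will endorse the analog only if rankings and reaction sites agree, including where the natural product fails.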